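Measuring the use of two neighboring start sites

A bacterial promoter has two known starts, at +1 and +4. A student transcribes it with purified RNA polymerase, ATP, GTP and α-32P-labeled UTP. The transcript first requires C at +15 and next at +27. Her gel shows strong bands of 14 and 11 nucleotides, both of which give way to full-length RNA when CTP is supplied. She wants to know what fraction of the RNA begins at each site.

Assign the 14-nucleotide band to +1 and the 11-nucleotide band to +4, and compare their molar amounts directly. Subtract background, then divide each signal by the number of labeled phosphates in that RNA, which here is its number of U residues. The fraction starting at +1 is the normalized 14-nucleotide signal divided by the sum of the two normalized signals.

Length can mislead in this assay because polymerase sometimes passes the first position requiring the absent nucleotide and halts at a later one. When those stops are as far apart as the starts, extended downstream RNA has exactly the length expected of upstream RNA. The longer band is then only an upper bound on upstream initiation until its 5′ end is identified.

On this template, however, the starts are three positions apart and the stops are twelve apart. Since length equals stop position minus start position, RNA escaping to +27 would be 26 or 23 nucleotides long, well clear of both measured bands. The assignment therefore needs no additional end labeling.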